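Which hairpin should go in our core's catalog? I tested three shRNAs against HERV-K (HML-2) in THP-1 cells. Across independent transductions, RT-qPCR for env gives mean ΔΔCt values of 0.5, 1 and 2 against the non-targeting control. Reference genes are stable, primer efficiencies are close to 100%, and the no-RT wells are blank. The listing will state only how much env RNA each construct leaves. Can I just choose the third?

Yes. You would need more work if you were crediting HML-2 with a downstream effect, such as cytokine release. Silencing one endogenous retrovirus family can lower distant ones, possibly through interferon or NF-κB feedback, so that claim would require measuring other expressed families, whatever their sequence.

Your listing reports only the target's own RNA, which you measured directly. That number stands whatever other families do. Apply 2^(−ΔΔCt) as usual, which gives about 71%, 50% and 25% remaining. Choose the third construct, and list its confidence interval and the cell line.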